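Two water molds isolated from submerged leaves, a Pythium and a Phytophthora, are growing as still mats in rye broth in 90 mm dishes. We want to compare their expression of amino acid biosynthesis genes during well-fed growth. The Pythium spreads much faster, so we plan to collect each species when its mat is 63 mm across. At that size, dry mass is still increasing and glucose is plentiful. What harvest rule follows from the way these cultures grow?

Start with a nitrogen balance. A dish of area A, filled to depth h, holds C₀Ah of free amino acids, where C₀ is their starting concentration. A mat covers the fraction c = (mat diameter / dish diameter)². If it has taken up a net amount u per unit of its own area, the fraction left is

f = C/C₀ = 1 − uc/(C₀h).

Because u varies with species and mat density, size alone cannot give f. In shallow rye broth, half can be gone at 20% coverage. A 63 mm mat covers 49%, so it is probably too late. Dry mass gives no warning because it can keep rising after f nears zero, possibly on internal reserves. Glucose does not enter this balance at all. Even equal depletion will not cancel, since each species responds to it differently.

You therefore have to measure C in the spent broth.

1. Fix C₀ and h by using one broth batch at one depth, such as 3 mm. Save some uninoculated.
2. Pilot each species, sampling broth from about 10% to 80% coverage. A fast Pythium can cross most of that range in a day.
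3. Filter out hyphae, precipitate protein, and measure amino acids and ammonium on an amino acid analyzer. Ninhydrin with a glycine standard is cheaper but also detects ammonium.
4. Choose a coverage where f is about 0.5 or higher, trying 20% first, which is 40 mm here. Pool mats for more tissue.
5. Freeze and assay broth from every harvested dish, since inoculum vigor shifts the timing.
6. Sequence only cultures within a preset window. A range of 0.4 to 0.7 is reasonable but untested.
7. Confirm that residual concentrations are similar between species, and report them.

Half-depleted cultures are not proven to be unaffected, which you can check with an earlier harvest. Recalibrate whenever the species, depth, or medium changes.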